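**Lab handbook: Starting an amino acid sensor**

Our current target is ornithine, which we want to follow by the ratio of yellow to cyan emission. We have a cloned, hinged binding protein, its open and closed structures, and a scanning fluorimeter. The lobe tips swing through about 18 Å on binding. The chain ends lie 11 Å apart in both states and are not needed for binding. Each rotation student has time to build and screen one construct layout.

1. Put the donor and acceptor on the ends of the intact protein. Adjacent ends can give more hits than mobile tips, probably because FRET also senses rotation and bulky insertions can hinder folding or closure. Even tolerance of dyes does not establish tolerance of proteins.
2. Cross every native and circularly permuted donor with every such acceptor, using exchangeable cassettes. Permutation changes fluorophore orientation, and useful pairings are hard to predict.
3. Scan emission at low and high ornithine. Keep reproducible, opposing peak changes of either sign, because brightness changes alone do not demonstrate FRET.
4. Try three, five and seven residues independently in each linker, since tethering affects the response.
5. Confirm reversibility by donor lifetime, using E = 1 − τ(sensor)/τ(donor alone), as a check independent of brightness.
6. Titrate ornithine, arginine, lysine and mixtures, then recalibrate in the destination compartment. Fusion can alter selectivity, and location can alter affinity and range.
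7. If the library fails, try exposed loops away from the pocket. The preference for termini rests on limited evidence.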